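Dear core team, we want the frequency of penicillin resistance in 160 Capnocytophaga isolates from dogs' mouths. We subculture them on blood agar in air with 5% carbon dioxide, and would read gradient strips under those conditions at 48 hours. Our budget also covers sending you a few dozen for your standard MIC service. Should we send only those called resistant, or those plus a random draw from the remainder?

The choice turns on which kind of mistake your check is able to find. When a quick test decides what goes forward for confirmation, checking its positives can remove false alarms, but can never recover a miss. The confirmed count can only stay level or fall, even when the truth is higher.

Your quick test is the strip. In anaerobically grown Capnocytophaga and fastidious anaerobes, it tends to read penicillin MICs too low, sometimes enough to hide a large share of resistance. The cause is unknown, so I can't say that the same happens in carbon dioxide. I would suspect it, though, and your first option could leave you publishing a low rate with the word "confirmed" attached.

Please take the second option. Send the resistant isolates and about 40 apparently susceptible ones, picked by random number. We'll run reference agar dilution with control strains, applying your breakpoint to both sets of MICs. Estimate the rate as p + (1 − p)q, where p is the fraction of all 160 that is strip-resistant and confirmed, and q is the fraction of the random draw that proves resistant. If your strips are sound, q should be near zero. Until those susceptible results are checked, don't describe resistance as uncommon.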